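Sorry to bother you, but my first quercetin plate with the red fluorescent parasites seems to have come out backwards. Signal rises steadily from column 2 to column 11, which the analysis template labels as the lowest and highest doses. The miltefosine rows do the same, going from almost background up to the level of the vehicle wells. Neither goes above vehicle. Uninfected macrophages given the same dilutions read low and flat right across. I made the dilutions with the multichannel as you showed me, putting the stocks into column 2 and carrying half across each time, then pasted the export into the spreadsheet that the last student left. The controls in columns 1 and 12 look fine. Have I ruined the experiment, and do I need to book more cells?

You haven't ruined it. The template's dose labels almost certainly just run the opposite way to your plate. You put the stocks into column 2 and diluted across, so column 2 has the highest dose and column 11 the lowest. The signal should therefore rise towards column 11 as more parasites survive, exactly as it does for both quercetin and miltefosine.

Save a copy of the spreadsheet, leave the raw export as it is, and correct the concentrations so that column 2 holds your top dose and each following column is half the previous one. Column 11 should be 1/512 of the top dose. Enter your own final in-well concentrations, since the last student may have started elsewhere, then refit and check that the miltefosine IC50 is near the lab's usual value.

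There's no need to book cells to replace this plate, only for the independent repeats you would do anyway. Count this as your first run, and add a plate map to the corrected template so that it doesn't catch anyone else out.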